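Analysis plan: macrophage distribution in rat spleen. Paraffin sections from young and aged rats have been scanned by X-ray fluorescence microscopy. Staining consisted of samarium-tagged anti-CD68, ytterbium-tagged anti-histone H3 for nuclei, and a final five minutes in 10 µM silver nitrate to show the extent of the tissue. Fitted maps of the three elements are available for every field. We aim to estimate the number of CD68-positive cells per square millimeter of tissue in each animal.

The silver map will define tissue area. This choice would be a concern if silver nitrate had followed an iridium DNA intercalator, because those stains can form flakes that add false signal to both the outline and the nuclear image. Our nuclei were labeled with a ytterbium-tagged antibody, and the sections received no iridium, so standard processing applies.

We will threshold silver to obtain a tissue mask, segment nuclei on ytterbium, and classify cells by the surrounding samarium signal. For each rat, we will divide the CD68-positive count by the masked area.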